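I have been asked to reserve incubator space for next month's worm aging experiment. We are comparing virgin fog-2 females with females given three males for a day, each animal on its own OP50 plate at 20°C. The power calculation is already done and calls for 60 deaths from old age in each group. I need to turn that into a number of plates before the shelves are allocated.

Normally I would add a tenth for wall-crawlers, but drying out claims only about 1%, and that allowance misses the large losses. Over half the virgins may rupture at the vulva. A day's mating almost eliminates rupture, yet costs about half the group through internal hatching. With 40–45% left, I need 60 / 0.40 = 150 places per group, plus room for unsuccessful matings. Other labs report mixed results, so I will check by following a pilot batch to the last death, noting why each animal goes.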